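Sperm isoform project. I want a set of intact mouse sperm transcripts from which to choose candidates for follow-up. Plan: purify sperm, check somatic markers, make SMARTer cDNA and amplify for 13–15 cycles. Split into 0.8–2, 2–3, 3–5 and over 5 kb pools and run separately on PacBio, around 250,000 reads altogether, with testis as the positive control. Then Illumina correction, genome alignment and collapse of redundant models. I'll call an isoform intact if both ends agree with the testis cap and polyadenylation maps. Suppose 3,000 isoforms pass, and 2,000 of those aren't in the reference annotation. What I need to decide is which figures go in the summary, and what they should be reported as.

About 250,000 reads over four pools gives roughly 60,000 per pool if divided evenly, and only some will be full length. That will miss rare isoforms, and deeper sequencing would probably lengthen the list. Does that matter here? It would if I were claiming a complete sperm transcriptome, or that a particular transcript was absent. But I want candidates, and each passing isoform rests on a read that spans it, with both ends supported by the testis maps. Missing other molecules doesn't weaken that evidence, and 3,000 is far more than I can follow up. The depth is adequate for this purpose.

The 2,000 unannotated isoforms are a subset of the 3,000, making up two-thirds and leaving 1,000 already annotated. Both counts belong in the summary, which will read: "From about 250,000 long reads, we identified 3,000 intact transcript isoforms in purified mouse sperm, defined by agreement of both ends with testis cap and polyadenylation maps. Of these, 2,000 (67%) were absent from the reference annotation."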